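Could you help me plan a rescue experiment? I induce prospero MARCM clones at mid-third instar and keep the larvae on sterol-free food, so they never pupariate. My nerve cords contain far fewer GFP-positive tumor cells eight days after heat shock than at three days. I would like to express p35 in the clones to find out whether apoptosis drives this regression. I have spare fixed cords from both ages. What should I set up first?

First establish that cells are disappearing. After about a week in such larvae, late-induced prospero neuroblasts become quiescent-like, and many lose GFP while keeping Miranda. You may have nothing to rescue.

Stain your spare cords for Miranda, GFP and DNA. Find contiguous clusters of extra neuroblasts in the Miranda channel and count every member, including those in clusters without any green. Then score the fraction carrying GFP at each age. Steady totals with a falling fraction indicate label loss. Start the p35 crosses if Miranda counts also drop, and test for differentiation too.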